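A microbiologist would naturally assume that the dose of indole that shields normal Pseudomonas from an antibiotic is the right dose for testing mutants. Yet a mutant may be protected only at a higher or lower dose, possibly because its balance of defence and stress has shifted. Its missing gene then wrongly seems essential.

Enzymologists meet similar trouble when screening new RNA-making enzymes in the mildly alkaline buffer designed for the standard one, T7. Some newcomers peak sharply in mild acid, so they make little RNA and are dropped.

In both cases, the test partly measures how close each candidate's needs are to a default.

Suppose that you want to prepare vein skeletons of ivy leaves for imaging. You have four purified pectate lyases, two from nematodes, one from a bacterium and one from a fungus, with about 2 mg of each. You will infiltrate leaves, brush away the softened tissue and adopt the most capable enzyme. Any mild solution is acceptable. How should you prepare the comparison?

These candidates also have unlike origins, and any single recipe would put some further from their best than others.

| Case | Candidates | Tempting default | False verdict |
|---|---|---|---|
| Indole | Mutants | Normal strain's dose | Protection is lost |
| RNA | New enzymes | T7 buffer | Yield is poor |
| Ivy | Lyases | One infiltration buffer | Tissue resists the enzyme |

The pH of that buffer can make the difference between maceration and an almost intact leaf. Origin won't tell you which enzyme would suffer, so measure it.

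- Assay each on 0.2% polygalacturonate with 0.1 mM calcium chloride, from pH 3.8 to 10, reading at 235 nm.
- Dialyze each into a phosphate-free buffer at its optimum, and recheck activity.
- Infiltrate at a common 0.3 mg/mL with equal calcium.
- Since living tissue can be harmed by acid or alkali, judge each patch against one given only its final dialysate.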